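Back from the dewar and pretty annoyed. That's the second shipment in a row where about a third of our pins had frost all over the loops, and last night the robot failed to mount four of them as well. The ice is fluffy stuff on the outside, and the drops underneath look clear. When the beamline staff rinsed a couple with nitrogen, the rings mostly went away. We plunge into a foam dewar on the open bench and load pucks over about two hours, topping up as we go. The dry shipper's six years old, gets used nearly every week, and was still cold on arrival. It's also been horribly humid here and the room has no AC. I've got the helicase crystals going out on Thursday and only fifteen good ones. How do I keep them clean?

Your likeliest culprit is frost collecting in the loading nitrogen. Clear drops and rings that rinse away mean your cryoprotection is fine, and two humid hours gives plenty of snow to coat loops and jam pins.

For Thursday:

1. Work in an air-conditioned room if you can borrow one, or run a dehumidifier overnight. Avoid drafts.
2. Keep the dewar well filled and covered between crystals. Swap to a dry one with fresh nitrogen every 20 minutes or when you see flakes. Cover the supply too, since topping up can add ice.
3. Start with completely dry pucks, bases and tools, and rotate spares so each dries before reuse.
4. Move each finished puck straight into the shipper. Split the fifteen between two pucks.
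5. Rinse any frosted pins with clean liquid nitrogen.

The shipper is a less likely source, but weekly use can accumulate water even though it stays cold. If there's time to warm it, dry it fully and recharge overnight, do so. Otherwise, borrow one.

Today, freeze a few blank loops in fresh nitrogen and a few after an hour's exposure, then inspect them cold. Leave clean ones in the shipper overnight to test that separately.

Ask the beamline to rinse before collection as a backup, and whether those four failures were ice or damaged or badly seated bases.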